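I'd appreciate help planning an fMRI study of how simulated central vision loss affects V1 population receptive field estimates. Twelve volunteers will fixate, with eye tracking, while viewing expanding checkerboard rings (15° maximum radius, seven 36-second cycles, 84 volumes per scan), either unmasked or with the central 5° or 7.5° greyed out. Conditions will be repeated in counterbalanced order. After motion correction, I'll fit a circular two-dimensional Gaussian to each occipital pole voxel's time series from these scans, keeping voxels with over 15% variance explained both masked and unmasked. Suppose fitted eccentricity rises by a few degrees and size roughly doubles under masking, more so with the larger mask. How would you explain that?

Your mask does more than remove input, because it also selects which neurons contribute. A pole voxel pools many small central receptive fields with some larger or more eccentric ones, plus surround and feedback signals. Greying the centre removes the dominant contribution and leaves the rest. Your variance threshold then selects voxels where that remainder is measurable.

The mask also affects the fit. If you model the full rings while showing masked ones, the missing response pushes estimates outward, so use the apertures actually displayed. The rings themselves carry no polar angle information, although their timing still constrains eccentricity and width. Those two can trade off when only a field's tail is stimulated, so simulate unchanged fields with realistic noise to measure that bias. Fixation drift would need to reach degrees to explain your shift, which your tracker would readily reveal.

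I would explain the result as an immediate change in which signals dominate each voxel, with some possible fitting bias. The larger mask leaves only still larger or more peripheral fields responding, hence the larger effect. It requires no cortical reorganisation and doesn't show that individual neurons' fields moved. Report eccentricity and size only, adding wedges or bars if you need two-dimensional positions.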